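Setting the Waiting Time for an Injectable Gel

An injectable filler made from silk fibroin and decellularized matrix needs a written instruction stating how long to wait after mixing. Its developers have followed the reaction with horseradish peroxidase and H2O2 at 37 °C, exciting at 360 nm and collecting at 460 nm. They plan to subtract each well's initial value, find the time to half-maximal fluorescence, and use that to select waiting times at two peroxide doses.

A half-rise time is only as reliable as the background beneath it. With enzyme and peroxide present, matrix fluorescence can decline for around ten minutes, more steeply in total at higher peroxide doses. Silk's strong signal may conceal this loss, making it resemble slow crosslinking. Subtracting an initial value or a peroxide-free control leaves that distortion in place.

First measure matrix alone, at its working concentration, with enzyme and each peroxide dose. Find when each averaged trace is lowest, since the timing is not established across matrix sources. Zero the matrix wells there and retain only subsequent readings. Record the fall from the initial value as D.

Next, zero matched silk and blend wells at their initial values. Plot each blend against silk plus the rezeroed matrix curve. They may disagree, so subtracting matrix from the blend cannot be trusted to recover silk kinetics.

Treat any half-rise time inside the dip as provisional, because matrix crosslinking there cannot be resolved. If adding D to the plateau changes your decision, leave it unresolved. Base the final instruction on a direct gelation test, such as rheometry.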